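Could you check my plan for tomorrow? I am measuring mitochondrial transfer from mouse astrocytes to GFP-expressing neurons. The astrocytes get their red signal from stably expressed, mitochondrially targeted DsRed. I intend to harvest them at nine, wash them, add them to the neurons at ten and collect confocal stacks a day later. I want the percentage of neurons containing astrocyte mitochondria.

Washing donors and mixing them straight away can mislead when they have just been stained with MitoTracker. Escaping dye labels the recipients' own mitochondria, so such donors first need about a day in dye-free medium. Your astrocytes carry a genetically encoded protein, however, and have no dye to shed.

Go ahead at ten as planned. Set the red threshold using neurons cultured alone, then count neurons with discrete red mitochondria inside their green volume. Divide by the total number of neurons examined and multiply by 100.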